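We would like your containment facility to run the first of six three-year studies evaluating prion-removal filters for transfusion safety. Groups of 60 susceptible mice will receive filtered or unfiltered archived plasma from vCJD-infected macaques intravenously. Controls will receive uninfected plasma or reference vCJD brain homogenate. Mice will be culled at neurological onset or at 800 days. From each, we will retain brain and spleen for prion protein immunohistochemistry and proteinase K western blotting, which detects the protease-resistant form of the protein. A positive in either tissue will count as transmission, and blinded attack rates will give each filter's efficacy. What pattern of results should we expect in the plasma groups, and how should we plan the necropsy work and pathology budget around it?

My first expectation is that reference brain will give classical disease, unfiltered plasma a few late positives, and filtered plasma fewer still. Blood titres are low, so sparse events may limit precision, although 60 mice and 800 days give a reasonable chance. Spleen testing should catch many silent carriers, and blinding deals with reader bias.

But what else would make a filtered group negative if the filter had failed? Both assays depend on abnormal prion protein accumulating, and infectivity can occur without a detectable protease-resistant form. The brain homogenate control only shows that the assays recognise disease caused by brain material. Plasma carries the agent in a different physical state, and a filter might remove some forms while passing others.

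Here I am drawing on something I know about this system: exposure to vCJD blood products can produce an atypical neurological disease in mice and macaques, centred on the spinal cord and often negative on standard prion protein tests. Its frequency with this plasma is uncertain. Under the proposed rule, though, a paralysed mouse with negative brain and spleen would count as protected, and the tissue explaining its illness would be incinerated.

Could I just count neurological onset instead? Mice approaching 800 days also develop weakness from tumours and degeneration, so signs alone would be ambiguous. I need the anatomy, compared with that of the uninfected-plasma recipients. Nor can I wait for the first results, since discarded cords would take three years to replace.

I therefore expect a minority of classical positives, with a substantial risk of additional neurologically ill, test-negative mice in both infected-plasma groups, possibly outnumbering the positives and persisting after filtration. I am sure enough of that risk to change the necropsy now.

I will take the study on with spinal cord and attached lower brainstem collected from every mouse, controls included, in fixed and frozen portions. The budget will cover blinded cord histology at several levels regardless of blot results, and myelopathy will be a separate, prespecified outcome that counts in judging each filter.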